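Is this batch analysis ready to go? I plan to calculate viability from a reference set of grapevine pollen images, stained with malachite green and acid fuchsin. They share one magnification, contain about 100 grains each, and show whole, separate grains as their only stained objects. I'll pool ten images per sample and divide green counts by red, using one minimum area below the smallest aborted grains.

**Best answer:** A rule that counts every suitable shape goes wrong when the picture contains something else that fits. For example, biofilm software can score clumps of bacteria as biofilm even though they make no matrix.

For that to happen with pollen, there must be stained particles other than grains. Some cultivars supply them as small blobs, probably expelled cytoplasm, that show only in green and inflate viability. Such images need a green minimum just below the smallest viable grain, with red kept low.

In your set, though, every stained object is a whole grain, so a higher green minimum would have nothing to remove. Your cutoff retains the aborted grains, and pooling gives about 1,000 grains per sample. Run the batch as planned.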